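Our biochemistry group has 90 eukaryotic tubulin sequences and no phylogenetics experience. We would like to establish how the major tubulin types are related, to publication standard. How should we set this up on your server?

I'd build a maximum likelihood protein tree with IQ-TREE. I have no server to run it on, but a laptop or usegalaxy.eu will handle 90 sequences.

- Check that your set covers alpha, beta, gamma, delta, epsilon and zeta tubulins across diverse eukaryotes. Remove fragments and redundant splice isoforms.
- Align with MAFFT: `mafft --localpair --maxiterate 1000 tubulins.fa > aligned.fa`
- Inspect the alignment in Jalview, then trim unreliable regions such as the C-terminal tails: `trimal -in aligned.fa -out trimmed.fa -automated1`
- Run `iqtree2 -s trimmed.fa -m MFP -B 1000 -alrt 1000 -T AUTO`, which selects a model and calculates support.
- View the .treefile in iTOL. Branches with SH-aLRT of at least 80 and ultrafast bootstrap of at least 95 are well supported.

Present the tree unrooted, since FtsZ is too distant to root it reliably. Expect the types to be clearer than the relationships among them. Delta, epsilon and zeta evolve quickly and can group artificially, so repeat with `-m LG+C60+F+G`, and again without the longest branches. Report groupings that change as unresolved. Slow types may also be left together by shared ancestral residues, even after those checks, so treat a short branch that simply separates slow types from fast ones as uncertain, whatever its support.

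For publication, provide accessions, software versions, the model, alignments and tree files. If the deep branching order is your main claim, ask a phylogeneticist to review it and add a PhyloBayes analysis.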